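A lipid spotted on a membrane offers a head group only about a nanometre tall. Coat the membrane with blocking protein first, and a genuine lipid-binding protein may barely attach, possibly because the bulky blocker covers its target. Any binding assay counts only what it can reach.

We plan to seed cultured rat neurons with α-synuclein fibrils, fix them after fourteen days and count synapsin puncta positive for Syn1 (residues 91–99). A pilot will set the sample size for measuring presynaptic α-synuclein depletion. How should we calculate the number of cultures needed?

The calculation trusts one site to stay exposed in both groups, yet covered sites read as missing material.

| Membrane | Neurons |
|---|---|
| Lipid head group | Syn1 epitope |
| Blocker | Adjoining fibril core |
| False lack of binding | Falsely empty terminal |

If aggregation hides the epitope, as suspected in mouse tissue, the pilot will inflate the effect and suggest too few cultures. Unlike the blocker, this covering cannot be avoided by reordering steps.

Confirm the pilot's depletion on sister coverslips with a C-terminal antibody (residues 130–140). Outline puncta on synapsin alone and average within each independent culture. Base the sample size on intensity loss, using the smaller of the two estimates, because positive counts can disagree severalfold. Keep both antibodies in the full experiment.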